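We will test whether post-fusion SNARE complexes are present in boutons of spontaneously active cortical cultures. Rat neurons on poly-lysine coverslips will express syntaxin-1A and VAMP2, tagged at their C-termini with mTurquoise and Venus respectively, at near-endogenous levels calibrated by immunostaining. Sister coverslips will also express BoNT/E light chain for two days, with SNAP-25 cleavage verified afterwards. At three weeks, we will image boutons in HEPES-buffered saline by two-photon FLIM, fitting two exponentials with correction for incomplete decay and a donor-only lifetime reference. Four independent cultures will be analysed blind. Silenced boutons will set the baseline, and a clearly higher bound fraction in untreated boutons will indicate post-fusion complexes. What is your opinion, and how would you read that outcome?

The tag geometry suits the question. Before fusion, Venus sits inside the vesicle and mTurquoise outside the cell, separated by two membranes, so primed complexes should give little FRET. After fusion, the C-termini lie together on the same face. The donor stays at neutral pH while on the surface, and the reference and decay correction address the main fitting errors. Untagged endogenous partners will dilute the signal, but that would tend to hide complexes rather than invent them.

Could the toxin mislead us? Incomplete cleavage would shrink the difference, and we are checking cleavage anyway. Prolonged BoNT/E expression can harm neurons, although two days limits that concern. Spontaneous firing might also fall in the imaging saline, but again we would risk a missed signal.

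Is a silenced bouton really a fair baseline, then? Cutting SNAP-25 stops fusion, but it need not stop syntaxin and VAMP2 from associating at docked vesicles. With tags on the cytoplasmic N-termini, such pairs could still give FRET, and treating those boutons as zero binding would be a mistake. Our tags are on the C-termini, so any unfused pair still has two membranes between its fluorophores. The baseline could also fail after a brief block, when complexes from earlier fusion might remain. Two days gives NSF ample time to disassemble them while few new ones form.

Chance proximity on the surface is mainly a concern when the membrane is crowded with overexpressed acceptor. We have calibrated expression to near-endogenous levels, and the fit looks for a distinct fast component from closely paired fluorophores. Sparse encounters are an unlikely source of a clear rise in that component.

I would go ahead as planned. A clearly higher bound fraction in untreated boutons, across four cultures analysed blind and with cleavage verified, would be good evidence that post-fusion complexes are present. We should read it as the bound fraction of tagged syntaxin, since untagged partners go uncounted.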